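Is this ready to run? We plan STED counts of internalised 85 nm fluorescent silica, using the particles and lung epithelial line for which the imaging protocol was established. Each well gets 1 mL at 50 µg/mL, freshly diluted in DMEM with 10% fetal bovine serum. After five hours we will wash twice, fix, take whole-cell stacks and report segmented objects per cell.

With any tally of spots, I ask whether the things counted could pile together, because a pile registers only once. Silica can do so spectacularly. Even a suspension that passes light scattering can leave micrometre-sized masses on cells, overloading the detector and making segmentation impossible.

That happens, though, when serum is missing, and with serum the remaining concern is clumping at high doses. Your medium has 10% serum, and your dose is about 9 × 10¹⁰ particles per mL. With these cells and this exposure time, those conditions give discrete spots, most of which appear to be single particles at 85 nm. Go ahead as written.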